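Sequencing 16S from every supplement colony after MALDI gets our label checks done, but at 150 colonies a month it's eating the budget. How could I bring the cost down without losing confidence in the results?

I'd make MALDI the routine identification and sequence only the exceptions, plus a small audit sample. You probably already have the evidence to justify this in your paired results.

Go through the last six to twelve months and tabulate agreement by species. Where MALDI has consistently matched sequencing, say across 20 or more isolates from several lots, accept it alone when duplicate spots agree, score at least 2.0 on a Bruker system, and sit about 0.2 above the next species. Write those rules into your procedure, and check whether your accreditor or customers need to approve the change.

When a colony misses the criteria, repeat it from fresh growth with a full ethanol and formic acid extraction, which rescues many low scores cheaply. Sequence it if it remains unresolved, conflicts with the label or belongs to a species you haven't verified. Where several colonies from one product have matching spectra and appearance, send just one. Add a random 5% of accepted colonies to catch drift. If your library covers the products well, that could mean roughly 15 to 30 sequences a month.

Some of your current spending may buy little confidence anyway, because 16S poorly resolves the L. casei and L. plantarum groups and the subspecies of B. longum and B. animalis. Targeted PCR is usually cheaper and more decisive for those. With direct spots on the stock Biotyper 3.1.66 library, an L. zeae match at 1.7 to 2.0 is most likely its close relative L. rhamnosus, so start with L. rhamnosus primers that exclude L. zeae and L. casei, and rename it only once confirmed. Other libraries may differ, so check your paired results. Neither routine MALDI nor 16S confirms a strain claim, which needs strain-specific PCR or genome sequencing.

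For species that repeatedly score poorly, add your own library entries from securely identified isolates, so you stop paying to confirm the same organism. Keep picking as many colonies for MALDI as you do now, since that is how you find the minority species in blends, and freeze isolates in glycerol until the report is accepted so that any query can still be sequenced.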